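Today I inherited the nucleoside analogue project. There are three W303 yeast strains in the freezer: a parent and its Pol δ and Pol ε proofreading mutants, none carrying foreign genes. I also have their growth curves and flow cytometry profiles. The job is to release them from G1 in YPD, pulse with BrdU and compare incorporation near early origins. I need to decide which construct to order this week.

Most people would reach for the hENT1 transporter plus herpes thymidine kinase. Is there any reason for me to differ? There would be if I wanted araA and araC sensitivity on defined medium lacking thiamine, adenine, uracil and leucine. There, native uptake suffices, and the two genes are better spent on human ADK and DCK for initial phosphorylation. But my analogue is BrdU, which is exactly what the standard pair imports and activates. I will order that cassette, integrate it into all three strains and check labelling against a no-BrdU sample.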